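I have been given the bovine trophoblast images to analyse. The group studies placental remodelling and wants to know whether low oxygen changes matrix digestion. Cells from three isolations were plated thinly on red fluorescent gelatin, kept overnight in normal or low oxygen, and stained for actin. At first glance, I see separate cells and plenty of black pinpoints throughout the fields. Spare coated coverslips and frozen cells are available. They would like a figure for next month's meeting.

My first thought is to count pinpoints per cell, but they may have two origins. Some form where a cell touches the gelatin, and others could come from protease carried off on vesicles. Oxygen could shift the second much more than the first. A total would understate that shift, and counting only under cells would lose it. I don't know whether trophoblasts behave this way, so I need to keep the counts apart and see.

I'll first check that incubation times and densities match and that no culture is crowded. Then I'll threshold actin, fill the holes, and take field area minus mask area as cell-free area. With filenames coded, I'll assign every spot to inside or outside. Where spots run together, I'll use degraded area in each compartment.

Each isolation gives me three values per condition. These are the percentage of cells with spots beneath them, inside spots divided by degrading cells, and outside spots divided by cell-free area.

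I also need a spare coverslip incubated without cells. Bare stretches in the existing images won't do as background, because they may be digested. If outside counts are no higher than this blank, the under-cell values are enough.

Could outside spots simply mark where cells used to be? I'll thaw some and track them at both oxygen levels, every 10 minutes for 16 hours. It must be on this gelatin, since speed depends on coating. If the spottier condition is no faster, extra travel becomes unlikely, although more active cells might still leave more footprints.

To claim secretion, I'd need zymograms and immunoblots of serum-free conditioned medium loaded by cell count, plus the candidate protease and CD63 at distant spots and in vesicle pellets. Finally, I'd deplete that protease and remeasure all three values. Until then, my figure will say "distant degradation".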